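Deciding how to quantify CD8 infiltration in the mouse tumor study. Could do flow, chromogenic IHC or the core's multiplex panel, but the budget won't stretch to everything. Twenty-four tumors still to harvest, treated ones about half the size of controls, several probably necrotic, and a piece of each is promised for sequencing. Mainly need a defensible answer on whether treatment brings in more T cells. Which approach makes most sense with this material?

I'd use chromogenic CD8 IHC. It needs little tissue, lets you exclude necrosis, and gives a density that is comparable across tumor sizes.

Take a full central slice from each tumor before allocating viable tissue for sequencing. Fix for 24 hours in formalin, embed in paraffin, and stain three levels together, with spleen as a control. Use a paraffin-validated antibody, since many flow clones fail.

Count blind in QuPath and report CD8 cells per mm² of viable tumor, one value per mouse. Score margin and core separately, because smaller tumors have proportionally more edge, and record percent necrosis.

Flow is better for functional state, but necrosis and small samples make recovery uneven. Multiplex is worthwhile if you need subsets, and you can run it later on the same blocks.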